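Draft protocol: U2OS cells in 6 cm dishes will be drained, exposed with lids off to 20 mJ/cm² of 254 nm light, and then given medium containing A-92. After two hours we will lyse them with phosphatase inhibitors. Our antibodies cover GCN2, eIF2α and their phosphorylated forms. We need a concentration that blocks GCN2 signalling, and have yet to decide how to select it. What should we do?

Comments: Most readers would worry about UV destroying the drug, but you add it after irradiation.

The real decision is which of one enzyme's two outputs should define inhibition. A forgiving measure can look normal after most activity has gone. Weakened proteins that share plasmids between dividing bacteria show this pattern: they seem nearly normal when encoded beside their DNA binding site, yet fail badly when supplied from another plasmid, for unknown reasons.

Here the forgiving measure may be GCN2's phosphorylation of its own Thr899, possibly because slight activity sustains it. Following it would push your dose upward, and near 20 µM the drug alone can induce phospho-eIF2α. A-92 can block eIF2α phosphorylation at about 5 µM with Thr899 little changed. Experience elsewhere is mixed, so establish the range in your own cells.

1. Treat irradiated and unirradiated dishes with vehicle or 1.25, 2.5, 5, 10 or 20 µM A-92.
2. Calculate phospho-Ser51 over total eIF2α in each lane.
3. Reject doses that raise this ratio without UV.
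4. Take the lowest remaining dose that holds irradiated cells near the unstressed baseline, even if Thr899 stays strong.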